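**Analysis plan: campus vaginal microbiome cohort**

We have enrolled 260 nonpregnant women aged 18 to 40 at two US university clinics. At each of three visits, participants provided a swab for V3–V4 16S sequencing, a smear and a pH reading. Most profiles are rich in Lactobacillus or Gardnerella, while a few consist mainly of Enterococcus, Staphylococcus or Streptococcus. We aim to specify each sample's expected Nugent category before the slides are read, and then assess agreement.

Predictions will be made by community subtype. After matching taxon names to the VALENCIA reference, we will compare each sample's proportions p with each fixed centroid q using θ = Σpq / (Σp² + Σq² − Σpq). The highest similarity determines the subtype, and weak or nearly tied matches will be inspected.

We will predict 0–3 for Lactobacillus-dominated types and 7–10 for those rich in Gardnerella or BVAB1.

For IV-C2 (Enterococcus) and IV-C4 (Staphylococcus), we will also predict 0–3. Adding morphotype points would give 4–6, but these communities most often score low, and a small Lactobacillus read fraction does not reliably raise the score. Other IV-C subtypes will remain separate, with mixed results expected across IV-C overall.

Because evidence for these rare subtypes is limited, we will tabulate each against blinded scores (0–3, 4–6, 7–10), counting both women and samples. Discordant slides will be reread with rods and cocci recorded separately. We will use pH only as support, and will not interpret low scores as proof of Lactobacillus dominance or health.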